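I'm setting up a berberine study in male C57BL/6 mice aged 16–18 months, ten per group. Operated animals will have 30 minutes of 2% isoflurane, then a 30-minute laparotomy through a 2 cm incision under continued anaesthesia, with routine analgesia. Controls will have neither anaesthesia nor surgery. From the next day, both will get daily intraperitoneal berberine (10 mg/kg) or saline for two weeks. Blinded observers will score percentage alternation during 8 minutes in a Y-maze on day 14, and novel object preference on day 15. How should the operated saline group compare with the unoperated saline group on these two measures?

Y-maze alternation depends on remembering recently visited arms, while novel object preference depends on recognising a familiar object. In aged mice, laparotomy under isoflurane can provoke hippocampal inflammation and impair both kinds of memory.

Both tasks require exploration, so soreness or anxiety could in principle look like forgetting. That is mainly a concern in the first few days, however. By days 14 and 15, a 2 cm incision should have healed, the anaesthetic and analgesics will have cleared, and activity should be back near baseline. Both groups also receive the same daily injections. Because each score is a proportion, of alternation opportunities or of object exploration time, a mouse that explores somewhat less does not automatically score worse.

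The operated saline group should therefore show lower alternation and weaker novel object preference, with the latter moving towards 50%, and you can reasonably read that as postoperative memory impairment. The gap may be modest after two weeks of recovery, so ten mice per group may not give significance on both measures.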